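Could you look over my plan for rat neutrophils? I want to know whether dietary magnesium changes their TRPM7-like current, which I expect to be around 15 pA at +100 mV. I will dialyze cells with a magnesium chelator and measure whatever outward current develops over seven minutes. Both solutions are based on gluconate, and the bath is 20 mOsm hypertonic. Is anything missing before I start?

Add 100 µM NPPB to the bath for the entire recording. The dialysis that reveals your current can also activate volume-regulated anion channels, despite that hypertonicity. They conduct gluconate, producing another slowly growing outward current that you would count as TRPM7.

Confirm first that your channel tolerates NPPB. Perforated patch is the usual alternative, but it would exclude your chelator.

I am extrapolating from sparse mouse and human data, so end your pilots in chloride, keeping free divalents unchanged and correcting junction potentials. Extra outward current signals inadequate block.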